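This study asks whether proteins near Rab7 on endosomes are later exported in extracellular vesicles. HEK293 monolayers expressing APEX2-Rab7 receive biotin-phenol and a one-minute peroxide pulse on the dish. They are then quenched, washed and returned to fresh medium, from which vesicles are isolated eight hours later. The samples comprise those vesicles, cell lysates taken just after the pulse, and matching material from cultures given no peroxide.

We will confirm biotinylation in the post-pulse lysates, then lyse the collected vesicles and proceed directly to streptavidin capture and mass spectrometry. Enrichment over no-peroxide samples will define candidate exported proteins, provided the cells remain viable.

Labelling on the dish can fail when its targets are vesicles already dispersed in medium, and those should be pelleted first. Here the reaction occurs inside cells, before the sampled vesicles are released, so proteins carry their biotin out with them. On-dish labelling therefore stands. Labelling the pellet would obscure which proteins had been tagged before secretion.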